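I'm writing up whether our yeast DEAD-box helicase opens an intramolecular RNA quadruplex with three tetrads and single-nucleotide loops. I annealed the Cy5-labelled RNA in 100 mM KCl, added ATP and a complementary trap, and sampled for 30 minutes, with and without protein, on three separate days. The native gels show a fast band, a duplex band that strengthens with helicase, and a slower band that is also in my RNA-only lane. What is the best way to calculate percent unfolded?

Annealing G-rich RNA in potassium can produce both intramolecular and intermolecular quadruplexes, and your trap captures either as the same duplex. Your slow band appears without protein, so it cannot be an enzyme complex. If it is intermolecular quadruplex, it could provide all your product while the compact fold survives, even after control subtraction.

1. Run a duplex marker and lithium-annealed RNA beside your folded RNA. Lithium should reduce an intermolecular band.
2. In every lane, divide the intramolecular, duplex and intermolecular signals by the total RNA signal to get m, d and h.
3. Plot all three for both conditions, and see whose loss pays for the rise in d.
4. Calculate percent unfolded as 100 × [1 − m(t)/m(0)], and likewise for h.
5. Test across days whether m decreases beyond the trap-only control.
6. Fit decreasing fractions to c + A·exp(−kt), reporting apparent rates and starting abundances.

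Selective unfolding has little evidence behind it so far, so let your own bands decide. If m is constant, report no detectable intramolecular unfolding and verify activity on a two-tetrad RNA.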